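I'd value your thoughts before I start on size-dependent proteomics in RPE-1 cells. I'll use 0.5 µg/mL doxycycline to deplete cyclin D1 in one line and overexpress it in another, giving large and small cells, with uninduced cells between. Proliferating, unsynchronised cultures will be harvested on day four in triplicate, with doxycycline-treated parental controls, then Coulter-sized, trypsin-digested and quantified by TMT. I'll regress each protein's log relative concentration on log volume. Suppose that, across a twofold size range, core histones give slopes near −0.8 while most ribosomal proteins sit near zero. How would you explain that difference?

Let's turn the slopes into amounts per cell. TMT with equal loading measures each protein's share of total protein, which approximates concentration if total protein tracks volume. A slope of zero means that doubling volume doubles the amount, while −1 means the amount stays fixed. At −0.8, concentration falls to about 57%, so we have only about 15% more histone in a cell twice as large.

Now we can ask what limits each. Core histones are made largely alongside DNA replication, at one octamer per roughly 200 base pairs, and excess free histone is degraded. A larger cell has no extra genome to package. Ribosome production has no such fixed ceiling over this range and can rise with the cell's biosynthetic capacity.

Could cyclin D1 be producing the result by changing the cell cycle mixture? Depletion should put more of our large cells in G1, lowering their average DNA content. As a rough example, going from 50% to 75% G1, with the remainder averaging 1.7 times G1 DNA content, takes the mean from 1.35 to 1.18. That contributes about −0.2 to the slope. To explain all of −0.8, we would need a 1.74-fold difference in mean DNA content, with nearly all the small cells in late S or G2 and nearly all the large ones in G1. That is implausible for these proliferating cultures. The mixture can adjust the slope, but dilution dominates.

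Nor should we read much into the gap between −0.8 and −1. Co-isolation in TMT pulls ratios towards one, and compression of roughly 20% in log ratios would cover it. It would not flatten a comparably strong ribosomal trend while sparing the histones.

We therefore explain the difference as histone amounts following genome content and being diluted as cells enlarge, while ribosomal proteins keep pace with total protein and hold a nearly constant concentration.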